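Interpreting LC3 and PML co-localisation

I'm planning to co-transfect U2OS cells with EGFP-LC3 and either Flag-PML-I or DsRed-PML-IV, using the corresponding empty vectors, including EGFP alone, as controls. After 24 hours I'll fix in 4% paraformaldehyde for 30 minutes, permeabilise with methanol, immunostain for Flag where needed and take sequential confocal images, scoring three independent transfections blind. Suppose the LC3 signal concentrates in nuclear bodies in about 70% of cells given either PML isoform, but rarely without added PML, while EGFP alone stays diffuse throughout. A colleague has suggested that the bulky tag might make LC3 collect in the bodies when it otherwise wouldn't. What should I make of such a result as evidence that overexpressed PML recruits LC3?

If this result turned out to be misleading despite clean controls, the likeliest blind spot would be a property of the EGFP-LC3 fusion that neither EGFP nor native LC3 has. Your colleague's idea would need the tag to create an affinity for PML bodies, or to make the fusion aggregate there. Yet EGFP alone stays diffuse with added PML, so the tag is not sufficient, and the fusion rarely forms these foci without added PML, so spontaneous aggregation is a poor explanation. Bulk alone would more readily hinder entry or binding than create it, and an N-terminal tag generally leaves LC3's partner-binding surface functional. Overexpressed EGFP-LC3 can join protein aggregates, so a fusion-specific effect isn't excluded, but nothing here suggests it explains recruitment in 70% of cells.

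The other way to be fooled is optical. DsRed has a green-emitting form that sequential imaging would not remove, so dense DsRed-PML bodies could mimic EGFP foci. However, that should also produce spots in the cells given EGFP alone with DsRed-PML, at comparable brightness and settings, and it cannot explain the same result with Flag-PML-I. It might add a little intensity in the isoform IV images, but it is unlikely to account for the pattern.

I would take the result as good evidence that overexpressed PML-I and PML-IV recruit EGFP-LC3 to nuclear bodies, and that recruitment depends on the LC3 portion. The bulky tag is not a persuasive alternative explanation. The experiment doesn't establish direct binding or recruitment at native expression levels. Staining endogenous LC3 in PML-transfected cells would extend the conclusion to the untagged protein, but your stated finding stands without it.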